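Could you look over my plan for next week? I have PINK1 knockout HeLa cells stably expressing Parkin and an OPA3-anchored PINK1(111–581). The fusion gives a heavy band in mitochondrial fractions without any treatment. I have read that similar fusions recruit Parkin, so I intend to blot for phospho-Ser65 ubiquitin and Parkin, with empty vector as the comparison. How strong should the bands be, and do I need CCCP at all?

Expect faint or absent bands, with or without CCCP. Activation seems to require delivery through the TOM complex, and your anchor skips that route. Your heavy band shows only accumulation, while recruitment reports might reflect high expression or feedback amplification.

Empty vector alone would leave a blank blot uninterpretable, so I would do this:

1. Confirm that nothing from Ile111 onward is missing or mutated. The predicted helix there must pack against the C-terminal extension.
2. Add wild type, kinase-inactive D384A and, above all, HSP60 presequence–PINK1(111–581), at controlled expression.
3. Give vehicle or 10 µM CCCP for three hours. Check OPA1 cleavage for depolarization and basal PINK1 cleavage for import.
4. Blot total and phospho-Ser228 PINK1 alongside your substrates. Normalize to a mitochondrial loading control, then to depolarized wild type.

If the HSP60 fusion responds while yours stays abundant, uncleaved and silent, targeting is responsible.

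The evidence comes from one anchor in one cell background, and other labs' findings vary, so test your line. If it signals, titrate expression and follow both phosphorylation and recruitment.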